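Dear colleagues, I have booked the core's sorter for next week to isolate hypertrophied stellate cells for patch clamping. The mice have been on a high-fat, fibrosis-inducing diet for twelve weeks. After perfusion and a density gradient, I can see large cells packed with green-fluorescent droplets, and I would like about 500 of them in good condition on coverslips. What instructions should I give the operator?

Ask the operator to collect green-bright cells with medium side scatter and exclude the top band. The strongest scatterers seem richest in droplets, yet most arrive opaque and glowing throughout. Separate the bands on a linear scatter axis, using the 561 nm laser if available. This boundary has had little testing, so examine a small sort from each band under the microscope and cut off where opaque cells start dominating. Roughly half your collection will be intact, so request 1,000–1,500 events plus enough for handling losses. Patch cells with distinct droplets the same day.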